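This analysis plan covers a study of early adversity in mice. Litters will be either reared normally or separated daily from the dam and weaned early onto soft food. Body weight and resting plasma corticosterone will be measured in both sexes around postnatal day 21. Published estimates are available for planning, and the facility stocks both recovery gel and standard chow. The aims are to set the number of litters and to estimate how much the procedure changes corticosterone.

A hasty analysis would report a rise on gel as an effect of separation, or a flat result on chow as a failed procedure. Either could be wrong, because the weaning diet can determine whether corticosterone rises at all. Moistened complete chow tends to leave weight and corticosterone near control values. Low-protein, vitamin-free gel alone tends to lower weight and raise the hormone, plausibly through malnutrition.

**Diet.** We will use chow to study separation with adequate nutrition, with behavior or stress reactivity as candidate primary outcomes. If elevated corticosterone is essential, we will use gel alone and name the exposure combined separation and nutritional stress. We will check the current composition sheet and match any replicated protocol in product, formulation, amount, feeding window and chow access.

**Pilot.** No effect size will be transferred between diets, even with a discount. Existing evidence covers one strain at one age, treats littermates as independent and does not address complete gels. We will therefore compare several normally reared litters with several separated litters on each candidate diet.

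**Sample size.** Litters per group will be approximately 16 × (SD/difference)², for 80% power at two-sided α = 0.05. The SD will be that of litter means, and the difference will come from the chosen diet. A difference near zero will prompt us to reconsider the diet or outcome.

**Comparisons.** We will analyze litter means and keep diets separate. Any claim about daily separation itself will rest on an added group of unseparated pups weaned early onto the same food.

**Welfare.** Humane endpoints will include failure to grow. Gel will not replace chow as a growth aid, and rescue chow will be recorded as a treatment change.

**Interpretation.** We will plot corticosterone against weight within each diet and sex. A rise restricted to underweight pups will be reported as suggesting, though not establishing, a nutritional contribution.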